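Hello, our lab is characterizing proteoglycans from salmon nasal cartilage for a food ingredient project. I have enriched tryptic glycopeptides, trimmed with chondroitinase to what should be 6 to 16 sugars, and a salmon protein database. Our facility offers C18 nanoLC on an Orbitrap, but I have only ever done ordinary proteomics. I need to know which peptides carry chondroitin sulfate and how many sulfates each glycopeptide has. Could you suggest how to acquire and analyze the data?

Book positive mode only. Sulfate's fragility makes negative mode tempting, but extensive loss occurs during HCD, while loss in a gentle source appears limited. The precursor therefore gives the sulfate total, and the fragments give the peptide. Negative mode sequences peptides poorly, and switching takes time from weak signals.

1. Use solvents with 0.2% formic acid and spray near 1.8 kV. Acquire MS1 over m/z 600–2000 at 120,000 resolution.

2. Select charges 2+ to 7+ in a three-second cycle. Collect HCD at 30% and 40% energy and 30,000 resolution, from m/z 100.

3. Search semitryptic peptides with serine additions of 993.2809 + 379.1115k + 79.9568s. Here k counts disaccharides beyond the unsaturated hexasaccharide, and s counts sulfates, from zero to k + 3. Treat the entire glycan as a neutral loss, with tolerances of 5 ppm for precursors and 20 ppm for fragments. Follow disaccharide and sulfate increments manually to find longer chains.

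4. Accept matches showing at least three b/y ions, the bare peptide or a linker ladder, and m/z 362.11. An additional ion at 380.12 supports eight or more sugars.

5. Correct the neutral monoisotopic precursor mass M for other modifications and adducts, then calculate s = (M − peptide − 993.2809 − 379.1115k)/79.9568. The integer composition should match within 10 ppm. Never count from fragments, which may have shed every sulfate.

6. Look for phosphate masquerading as sulfate. Phosphoxylose adds 212.0086 Da to the bare peptide, whereas sulfated xylose adds 211.9991 Da.

7. Overlay precursor traces 79.9568 Da apart. Separated peaks support real glycoforms, while exact tracking suggests source fragments. Compare any decorin glycopeptides with the expected level of roughly one sulfate per GalNAc near the linker. If loss looks substantial, soften the source and call your existing counts minimums.

Do that last check, because the evidence comes from one setup without a direct polarity comparison. Long, undigested chains are often too heterogeneous to assign, and locating the sulfates would probably require negative-mode fragmentation.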